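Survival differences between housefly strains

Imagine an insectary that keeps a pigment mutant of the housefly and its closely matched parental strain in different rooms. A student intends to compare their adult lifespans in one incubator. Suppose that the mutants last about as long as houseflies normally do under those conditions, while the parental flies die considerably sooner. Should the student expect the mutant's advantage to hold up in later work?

The advantage may well repeat, but that would not show that the gene causes it. The unusual result here is the parent's short life. In Drosophila melanogaster, a separately kept control can carry an unnoticed infection that makes an ordinary mutant appear long-lived. Fresh cohorts and backcrossing do not correct this. Nora virus is suspected, and bleaching embryos restores lifespan in stocks that carry it.

For houseflies, both the explanation and the remedy need testing, and the size of any recovery cannot be predicted. Screen aged adults of both strains for infection, remembering that a negative fruit fly virus assay says little about housefly microbes. Run a second wild strain as a benchmark.

With a control this short-lived, try cleaning eggs of both strains whatever the screen shows. Start from the fruit fly treatment of 3 minutes in 3% bleach and two 1-minute distilled water rinses, and confirm that the eggs tolerate it. Rear them on fresh food, then compare cleaned and untreated flies side by side. Pursue the gene only if the cleaned mutant still outlives the cleaned parent.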